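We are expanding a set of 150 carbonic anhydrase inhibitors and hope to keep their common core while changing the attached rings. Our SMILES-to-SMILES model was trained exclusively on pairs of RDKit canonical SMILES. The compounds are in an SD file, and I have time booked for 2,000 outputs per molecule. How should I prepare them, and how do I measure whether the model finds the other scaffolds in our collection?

Convert the compounds to RDKit canonical SMILES, following the same handling of salts, charges and stereochemistry as the training data. Matching the format the model learned is your main concern.

Rearranging a string to begin with the core is useful when a model was trained on randomised, aligned pairs. Such a model accepts many atom orders and seems to preserve whatever comes first, so an opening substituent can leave the core open to edits. Yours saw only canonical strings. Reordered inputs would be unfamiliar to it and could lower recall, so the ordinary preparation is right.

Generate your 2,000 outputs per molecule with the model's usual decoder, discard invalid ones, and remove duplicates. Extract Bemis–Murcko scaffolds from the outputs and the collection. For each inhibitor, divide the number of distinct known scaffolds found by the total known, excluding its own from both counts. Report the mean, with pooled recovery listed separately. A substructure search of the outputs will also tell you how often the core survives.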